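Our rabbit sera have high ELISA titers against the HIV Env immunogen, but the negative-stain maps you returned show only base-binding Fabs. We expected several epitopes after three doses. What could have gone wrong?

Quite possibly nothing went wrong with the mapping. The exposed, glycan-free base of soluble Env is highly immunodominant and can account for most of a high ELISA titer, even after three doses.

The next possibility is that other antibodies are too scarce or dissociate too quickly as Fabs to appear. For that, we would repeat with about 1 mg of Fab per 15 µg of trimer overnight, stain immediately after SEC, and collect more particles for focused classification. Your sera may also recognize V3 or other epitopes on open or degraded Env, which a closed trimer hides. Check a retained, adjuvanted dose by negative stain, and repurify or reformulate if it has fallen apart. Also confirm that we mapped against the exact immunogen, since glycan-hole responses are often strain specific.

The quickest discriminator is a competition ELISA on captured trimer, as direct coating can distort it. If a base Fab removes most of the serum signal, the maps reflect the dominant response. If much remains, test V3 peptide and gp120 binding. Autologous tier 2 neutralization would be good evidence that we are missing useful antibodies, in which case we could map on trimer preblocked with base Fab and classify the remaining surface. Before calling the response base-only, we would also map on a related heterologous trimer that your sera bind, which can reveal conserved gp41 responses missed on the immunogen.

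If the response really is all base, consider boosting with a glycan-masked base or nanoparticle-displayed trimer, though nanoparticles often still elicit base antibodies.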